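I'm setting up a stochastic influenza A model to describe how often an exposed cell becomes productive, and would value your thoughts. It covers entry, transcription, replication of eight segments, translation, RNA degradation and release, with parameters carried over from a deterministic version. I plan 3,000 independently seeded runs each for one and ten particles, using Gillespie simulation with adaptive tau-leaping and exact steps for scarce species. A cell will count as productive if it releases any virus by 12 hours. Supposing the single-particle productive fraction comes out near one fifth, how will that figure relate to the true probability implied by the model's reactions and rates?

What I notice first is that each run ends in an independent yes or no, so the productive count is binomial, however wildly the virus yields vary. That lets me check whether 3,000 runs are enough. At one fifth, you have about 600 successes, and the standard error is √(0.2 × 0.8/3,000), or about 0.7 percentage points. The 95% interval is roughly 18.6% to 21.4%. New seeds would typically move the estimate by a point or less, and halving the uncertainty would take 12,000 runs without changing the message.

Success or failure from a single particle is mostly decided early, by whether it fuses and whether all eight segments survive long enough to replicate. Those steps involve scarce species, which you simulate exactly, so tau-leaping should have little influence on the fraction.

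Your figure will be a close, essentially unbiased estimate of the model's true probability of release by 12 hours. I'd report 20% ± 1.4 percentage points at 95% confidence.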